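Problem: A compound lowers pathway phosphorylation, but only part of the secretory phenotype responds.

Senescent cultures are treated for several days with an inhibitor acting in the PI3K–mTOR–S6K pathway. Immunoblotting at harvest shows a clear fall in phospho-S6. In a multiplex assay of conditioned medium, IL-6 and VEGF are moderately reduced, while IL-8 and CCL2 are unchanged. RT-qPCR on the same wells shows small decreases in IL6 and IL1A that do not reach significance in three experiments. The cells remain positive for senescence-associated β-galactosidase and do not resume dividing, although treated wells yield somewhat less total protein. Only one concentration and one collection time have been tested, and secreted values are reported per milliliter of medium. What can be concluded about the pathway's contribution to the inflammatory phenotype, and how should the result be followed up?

The compound inhibits signaling to S6, but these data do not yet show that the pathway drives the inflammatory phenotype. Treated wells contain less protein, so lower IL-6 and VEGF per milliliter could reflect fewer or smaller cells. The transcript results are inconclusive with three experiments. Persistent arrest and β-galactosidase staining are expected, since secretion can change without senescence reversing.

The likeliest explanation is a modest, selective effect combined with reduced cell mass. Unchanged IL-8 and CCL2 argue against cell loss alone, provided that neither assay is saturated. mTOR supports translation of IL-1α and other regulators, so protein can fall more than mRNA, while VEGF may respond through HIF-1α independently of inflammation. Alternatively, inhibition may be incomplete or too late, because phospho-S6 is lost more readily than phospho-4E-BP1 and established cytokine feedback can sustain itself.

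Begin with the existing material. Normalize each well's secretion to its total protein, reassay IL-8 and CCL2 at greater dilution, and blot for phospho-4E-BP1 and phospho-AKT Ser473. If the decreases disappear on normalization, reduced biomass is sufficient to explain them. If they persist, a selective effect is more likely.

Next, test four or five concentrations, starting either at induction or after senescence is established, and sample after about three and seven days. Collect 24-hour medium with drug present, count nuclei and measure viability. Include proliferating cells, vehicle, 20 nM rapamycin and 100 to 250 nM Torin 1. Choose one primary readout, size the study from the observed variation and this compound's small effect, and analyze log concentrations or ΔCt values paired by experiment. A short puromycin pulse will reveal any general fall in translation.

If the compound targets S6K itself, try S6K1/2 knockdown even if the drug response stays weak. In RAS-senescent human fibroblasts, LY2584702 suppresses phospho-S6 but lowers IL1A and IL1B much less than depleting the kinases does, though other compounds and cells may differ.

A per-cell decrease that is dose dependent and is reproduced by S6K1/2 or Raptor knockdown would establish a contribution for those particular factors. A response only to Torin 1 would suggest 4E-BP1 or mTORC2 involvement. If IL-8 and CCL2 resist all of these treatments, examine NF-κB, p38 and C/EBPβ as their drivers.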